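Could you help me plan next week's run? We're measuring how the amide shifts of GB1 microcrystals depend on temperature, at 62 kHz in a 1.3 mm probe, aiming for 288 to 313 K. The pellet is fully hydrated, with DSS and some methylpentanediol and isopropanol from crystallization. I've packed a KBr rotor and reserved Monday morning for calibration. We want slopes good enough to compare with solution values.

The customary plan is to measure KBr T1 and accept it if it tracks the set points. Unfortunately, it can pass that test while inflating the span by half, and can land roughly 10 K from KBr's shift reading. Relaxation barely changes at these temperatures, and the rotor needn't warm in step with the gas. Findings differ between labs, so use Monday to check your setup.

Choose at least three settings at 62 kHz with your final flows. Record your usual T1 temperatures plus the ⁷⁹Br shift, which falls 0.025 ppm per kelvin. Correct it for drift and anchor it at a known temperature with slow spinning.

Next, get the crucial proton reading. Water against DSS gives T(K) ≈ 96.9(7.83 − δ), but your alcohols' hydroxyls could confuse the assignment. If in doubt, use sealed neat methanol: T(K) = 409.0 − 36.54Δ − 21.85Δ², where Δ is the hydroxyl–methyl spacing in ppm (180–330 K).

Compare absolute readings, then spans. Use the proton temperatures if another span falls within 1–2 K, without averaging, and report the discrepancies. Should all three conflict, publish the range of slopes.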